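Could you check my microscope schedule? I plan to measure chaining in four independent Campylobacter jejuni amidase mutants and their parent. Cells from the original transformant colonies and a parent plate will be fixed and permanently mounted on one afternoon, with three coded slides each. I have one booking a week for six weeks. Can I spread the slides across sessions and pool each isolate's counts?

Weeks will separate making these mutants from measuring them, and a defect can fade while a strain is kept going. With this deletion, about five passages can remove the longest chains, although sequencing reveals no suppressor. Pooling six weeks of live subcultures would therefore understate the chaining.

That change requires living, dividing cells, and yours will all be fixed on the first afternoon. A slide read in week six represents the same passage as one read in week one.

Keep your bookings as they are. Read the coded slides as time allows, pool the counts within each isolate, and treat the four isolates as your biological replicates.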